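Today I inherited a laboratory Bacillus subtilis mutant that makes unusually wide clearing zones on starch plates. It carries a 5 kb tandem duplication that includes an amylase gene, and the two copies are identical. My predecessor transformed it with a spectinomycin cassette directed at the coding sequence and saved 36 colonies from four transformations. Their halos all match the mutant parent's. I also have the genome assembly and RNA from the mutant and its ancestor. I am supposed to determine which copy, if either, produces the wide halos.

It would be easy to say that the copies cover for each other, but I do not know that both were ever disrupted. Knockouts can come overwhelmingly from one copy, leaving the one that matters untouched.

I will start with the assembly. Copy one probably keeps its usual upstream DNA, whereas copy two follows the new junction. A heavily transcribed gene there, facing the same direction without a terminator, could drive it. Next I will quantify amylase transcript. About twice the ancestral amount would fit dosage, while a huge excess would make me doubt that the copies are equivalent.

The essential job is mapping all 36 clones. I will use one reverse primer past the cassette site and two forward primers, one outside the duplication for copy one and one across the junction for copy two. I must also confirm that each clone keeps the duplication. Seeing an intact and a broken gene does not tell me which is which.

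Then I will tally the classes. Four transformations guarantee only four independent events, so I will bring that to twelve. If a copy is never hit, its share has a 95% upper bound of 1 − 0.05^(1/n), or 22% at n = 12. Finding it with 95% confidence takes ln(0.05)/ln(1 − q) clones, or 59 if its share q is 5%. No number suffices if q is zero.

If both mutants appear, I will compare their halos. If recovery is one-sided, I will redesign an arm around the missing copy's unique surroundings and map again, since that fix is untested. I will also build promoterless, native-promoter and junction-plus-promoter reporters, recording growth in case burden skews their signals.

Should copy two remain unhit, abundant transcript and a brighter junction reporter would make it my leading suspect. I could not call it necessary, or its loss lethal. I could say only that losing copy one makes no difference that these plates can detect.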